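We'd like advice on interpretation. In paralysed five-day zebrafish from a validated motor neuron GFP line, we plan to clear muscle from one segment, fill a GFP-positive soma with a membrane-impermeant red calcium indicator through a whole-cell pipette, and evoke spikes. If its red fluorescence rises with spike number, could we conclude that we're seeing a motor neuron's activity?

GFP overlap is the usual worry, but your red indicator can be separated with standard filters. The dissection raises another question, because opening tissue can change which cells receive a label. With AM dye in the bath, selectivity probably depends on uptake by axons in muscle, which is why one removes only skin and loads for an hour. Baring the cord could label interneurons too.

For that to mislead you, dye would have to be able to enter cells of unknown identity. Yours cannot cross membranes and goes directly into one genetically identified soma, the standard conditions for a single-cell fill. Dissect as planned, and read such a rise as that motor neuron's calcium response to firing.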